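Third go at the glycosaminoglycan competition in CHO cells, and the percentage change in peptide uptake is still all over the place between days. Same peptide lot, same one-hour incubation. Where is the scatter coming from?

My best bet is variable carryover of surface-bound peptide. Cationic peptides survive PBS washes, so small differences in washing or harvesting change the peptide-only signal that every percentage depends on. Wash three times with cold 0.5 mg/mL heparin, trypsinise for a timed ten minutes, and read promptly, keeping the cells cold and unfixed.

Next is cell state, because density changes both surface glycosaminoglycans and the peptide available per cell. Seed counted cells at a fixed time, within a narrow passage range. Third is dosing, since peptide sticks to plastic and competition depends on mixing order and serum. Use single-use aliquots in low-binding tubes, and premix with one competitor stock for 15 minutes in serum-free medium.

Before repeating, plot the raw values from all three runs. Scattered replicates suggest washing, while tight replicates with a shifting peptide-only control suggest cells or dose. If only the competed wells move, suspect the competitor or premixing. With peptide in excess, long chains can sometimes raise uptake, probably through endocytosed aggregates, so small dosing differences may change the size or direction of the effect. If the control is barely above background, the percentage itself is unstable and you need more signal.

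Next time, run a competitor titration in triplicate with fixed instrument settings, subtract autofluorescence, and normalise within each plate. Go up to at least one chain per peptide, and choose a routine dose where inhibition has levelled off. Include peptide at 4°C to estimate leftover surface signal, treating it as an upper limit because some may still enter directly. If the scatter persists, compare CHO-K1 with glycosaminoglycan-deficient pgsA-745 cells, which avoids the competitor altogether.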